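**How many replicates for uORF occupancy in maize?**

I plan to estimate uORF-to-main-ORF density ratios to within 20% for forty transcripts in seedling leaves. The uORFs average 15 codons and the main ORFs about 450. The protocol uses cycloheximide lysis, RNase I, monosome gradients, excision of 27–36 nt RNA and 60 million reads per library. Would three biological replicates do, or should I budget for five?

**Best answer**

Every replicate will pass through the same filter before anything is counted. If a filter removes more from the numerator of a ratio than from its denominator, repetition just gives you a tighter interval around the wrong value.

Your filter is the gel. It excludes footprints of roughly 21–25 nt, attributed to ribosomes with an empty A-site, which persist despite cycloheximide. These can be enriched around starts and early codons, which means the whole of a 15-codon uORF but very little of a 450-codon ORF. Five beautifully concordant libraries could therefore all understate uORF occupancy by more than your tolerance. They might also be nearly right, since the pattern rests mainly on one lab and is mixed elsewhere.

So measure this before paying for extra replicates. Prepare the first three from a slice of about 20–38 nt. Check that the short reads have three-nucleotide periodicity, normalize each size class separately, and look for short-read enrichment at starts, early codons and stops. Then compare ratios from long reads alone with those from both classes. Ignoring ribosome pairs, the correction is the long-footprint fraction on the main ORF divided by that on the uORF, and there is no universal value to borrow. Use the scatter of the combined ratios to decide whether you need two more libraries.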